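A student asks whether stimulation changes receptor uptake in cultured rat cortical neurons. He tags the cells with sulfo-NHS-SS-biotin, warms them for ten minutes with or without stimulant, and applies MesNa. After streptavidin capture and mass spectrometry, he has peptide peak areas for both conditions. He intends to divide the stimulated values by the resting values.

**Why might this ratio mislead him?**

Both values include any surface receptor whose tag survived reduction. If background supplies half the resting signal, a true doubling appears as only a 1.5-fold rise. Greater surface abundance can also imitate faster uptake, so he should measure that pool too.

**How can he tell whether the background matters?**

He should stain fixed, permeabilized cultures with fluorescent streptavidin and express each signal relative to unstripped neurons. Stripped neurons that were never warmed supply r, the surviving fraction. The extra signal in warmed, stripped neurons supplies f, the uptake. Background then accounts for r(1 − f)/[f + r(1 − f)] of the captured label.

**What should he change if it does?**

Between quenching and lysis, he should bathe intact neurons in 25–50 µg/mL cold streptavidin for 30 minutes, then rinse five times to keep the internal tags available for capture. For every peptide, he computes (stimulated − control)/(resting − control), using identically handled, never-warmed cultures. Findings vary among laboratories, so he must verify that his neurons stay intact and lose only external staining.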